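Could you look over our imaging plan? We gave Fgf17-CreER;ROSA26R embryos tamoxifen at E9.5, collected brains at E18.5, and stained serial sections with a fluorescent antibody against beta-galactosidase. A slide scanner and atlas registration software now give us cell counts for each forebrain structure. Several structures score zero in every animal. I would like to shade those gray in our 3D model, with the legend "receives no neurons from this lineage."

Make the legend "none detected with this driver, timing and reporter," because scanners count only descendants that express the label. Begin by confirming efficient progenitor recombination and comparing neighboring tamoxifen days. Properly driven, ROSA26R labels most adult forebrain neurons. However, it appears to overlook some in your lineage and in Fgf8-CreER, already at E18.5. That evidence is qualitative, the cause is unknown, and labs' findings vary, so check directly. Scan a matched cross to Tau-lox-STOP-lox-mGFP-IRES-nLacZ, a neuronal reporter that leaves progenitors dark. Treat zeros that turn positive as probable ROSA26R misses.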